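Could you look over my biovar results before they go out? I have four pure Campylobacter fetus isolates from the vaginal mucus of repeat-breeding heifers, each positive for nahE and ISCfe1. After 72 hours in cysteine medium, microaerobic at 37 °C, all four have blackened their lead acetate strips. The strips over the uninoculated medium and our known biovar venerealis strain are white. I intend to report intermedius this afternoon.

Report all four as biovar intermedius today, stating that the lead acetate test was read at 72 hours. That reading time causes trouble when an isolate's strip is still white, because around a fifth of intermedius isolates have yet to show H₂S. Such cultures need a day-five reading, followed by L-cysteine transporter PCR if they stay negative.

Your four have already turned their strips black, and further incubation could not change the call. The subspecies is established and both negative controls behaved, so the results can go out as planned.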